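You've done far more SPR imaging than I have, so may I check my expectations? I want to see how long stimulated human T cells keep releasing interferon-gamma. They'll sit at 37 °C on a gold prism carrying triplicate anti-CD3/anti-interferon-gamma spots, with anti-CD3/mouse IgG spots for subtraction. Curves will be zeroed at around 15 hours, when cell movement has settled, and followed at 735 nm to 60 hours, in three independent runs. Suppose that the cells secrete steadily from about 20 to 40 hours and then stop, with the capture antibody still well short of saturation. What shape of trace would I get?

Let's see, SPR reports the mass bound at the surface, so your subtracted trace tracks accumulated interferon-gamma, and its slope reflects the secretion rate. With plenty of free antibody, steady secretion should give a nearly constant slope. Once secretion ends, a good capture antibody holds on to most of what it has bound, so the signal stays up.

Would the choice of zero matter, given that moving cells also change reflectivity? Zeroing just subtracts a constant from each curve, which shifts it vertically without moving its bends. Movement would have to continue into the secretion window and differ between the two kinds of spot to distort the shape. Yours has settled five hours before secretion starts, and both kinds hold cells through anti-CD3, so shared drift largely subtracts out.

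I'd therefore expect a flat baseline from 15 to 20 hours, a roughly straight rise from 20 to 40, and then a plateau out to 60, perhaps sagging slightly through dissociation. The rounded bend near 40 hours marks the end of secretion.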